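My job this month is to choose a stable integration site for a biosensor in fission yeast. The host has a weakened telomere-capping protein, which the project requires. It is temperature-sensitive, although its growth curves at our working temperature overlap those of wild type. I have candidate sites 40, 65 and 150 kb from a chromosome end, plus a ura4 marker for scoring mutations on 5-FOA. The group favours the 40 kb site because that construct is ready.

Most mutants in a culture can come from a small minority of cells that a growth curve never registers. In budding yeast with a leaky cap, such cells can have hypermutable single-stranded DNA stretching past 70 kb, giving roughly quadrupled rates at 50 kb and no excess by about 90 kb. That scale rests on one allele and arm in another species, so I have to measure ours.

I'll put ura4 at all three sites, in mutant and wild type lacking the native gene. Stocks and selection plates will stay at the permissive temperature, while at least twelve cultures per strain grow at our working temperature. From mutant frequency f and final cell number N, I'll solve μ = f/ln(Nμ), then compare median rates with 95% confidence intervals. Differences of twofold or less will need more cultures. PCR for the marker and its flanks should help separate mutation from arm loss.

For now I favour 150 kb. I'll accept 40 kb only if its measured rate is convincingly close to wild type.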